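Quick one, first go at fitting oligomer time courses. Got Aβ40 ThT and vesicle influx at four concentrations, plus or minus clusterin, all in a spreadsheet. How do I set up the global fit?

Fit ThT first, then fit influx with the fibril kinetics fixed. Export one row per measurement, with time, concentration, clusterin, replicate, readout and value. Normalise ThT to its baseline and plateau, but keep influx on one common scale, blank-subtracted and relative to ionomycin.

In AmyloFit, fit the clusterin-free curves together using multistep secondary nucleation, which allows for saturation in Aβ40. Start with both reaction orders at 2. Then fit the clusterin curves, freeing one process at a time. Unseeded data give only the products k₊kₙ and k₊k₂, so fix k₊ from a seeded run or the literature.

For oligomers, use SciPy or lmfit with dO/dt = formation − kO, where formation has primary and secondary terms driven by your fitted monomer and fibril curves, and k combines conversion and dissociation. Share parameters across concentrations, fit their logarithms, weight by replicate error and try about 50 starting guesses. If equally good fits disagree, simplify the model.

Influx gives only relative oligomer levels, so absorb its scale factor into the formation rates and check linearity with a dilution series. Clusterin can also bind oligomers and mask their activity, so add it to an untreated sample just before measuring. If influx falls, allow a separate scale factor for clusterin before concluding that fewer oligomers form.

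Even if clusterin slows secondary nucleation, it could be masking primary oligomers, so judge their origin from the clusterin-free timing. Substantial influx before fibrils grow suggests a primary population that may need its own equation. That is uncertain for Aβ40, so check with about 2% seeds and an unrelated secondary nucleation inhibitor.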